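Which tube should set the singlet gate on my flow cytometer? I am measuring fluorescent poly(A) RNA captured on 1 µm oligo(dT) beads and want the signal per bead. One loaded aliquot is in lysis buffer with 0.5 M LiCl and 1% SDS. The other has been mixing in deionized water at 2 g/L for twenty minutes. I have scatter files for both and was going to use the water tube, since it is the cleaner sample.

A scatter event can be a whole cluster, and RNA-loaded beads can form clusters of roughly 3–6 µm within minutes in water, even with vigorous mixing. In salty SDS buffer they stay near 1.1 µm, although charge screening would predict the reverse. Your water gate could therefore count several beads as one and inflate the signal per bead.

Set the gate with freshly dispersed beads in lysis buffer, after confirming singlets under a microscope. Inspect the water tube too, because this behavior is established for only one bead type.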